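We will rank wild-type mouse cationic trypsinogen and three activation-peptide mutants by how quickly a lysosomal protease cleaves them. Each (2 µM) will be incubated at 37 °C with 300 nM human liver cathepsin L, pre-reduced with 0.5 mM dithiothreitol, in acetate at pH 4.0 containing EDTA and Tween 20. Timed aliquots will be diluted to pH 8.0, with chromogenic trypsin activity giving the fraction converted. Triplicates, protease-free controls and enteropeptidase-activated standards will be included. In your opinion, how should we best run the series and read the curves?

The readout assumes that each cleaved trypsinogen becomes active trypsin, so each component needs checking against that assumption. Acetate at pH 4.0 suits cathepsin L and suppresses autoactivation. Tween limits adsorption. EDTA removes stabilising calcium, and dithiothreitol could attack disulfides, but thiol exchange is slow at this pH. With calcium in the assay buffer and matched additives in the controls, these effects should be small.

The protease itself matters far more. Activation requires cleavage exactly before the isoleucine of the Ile-Val-Gly-Gly sequence, so that the new amino terminus can insert into its pocket. Cathepsin B makes that cut. Cathepsin L prefers a hydrophobic residue two positions before the bond, and here valine directs it to cut between the two glycines. This removes the activation peptide together with Ile-Val-Gly, leaving a trypsin-sized but inactive protein. Further cuts can degrade it. The enteropeptidase standards would look normal while extensive cleavage went unreported.

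Contaminating cathepsin B in a liver preparation could activate or degrade some substrate. Trace amounts would contribute little to total cleavage by 300 nM cathepsin L, but could account for any faint trypsin signal. A CA-074 control would identify that contribution.

As planned, the curves will stay near baseline for all four proteins and cannot rank cleavage. The series should instead follow loss of intact trypsinogen. Aliquots taken at roughly 0, 1, 2, 5, 10, 30 and 60 minutes should be stopped with E-64 and analysed by intact mass or a reducing gel able to resolve a shift of about 1 kDa. Alternatively, enteropeptidase can be added after quenching to measure the remaining activatable zymogen, provided each mutant still responds to it. Ranking should use first-order disappearance constants, interpreted as inactivation rates. If activation is the real interest, cathepsin B is the enzyme to use.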